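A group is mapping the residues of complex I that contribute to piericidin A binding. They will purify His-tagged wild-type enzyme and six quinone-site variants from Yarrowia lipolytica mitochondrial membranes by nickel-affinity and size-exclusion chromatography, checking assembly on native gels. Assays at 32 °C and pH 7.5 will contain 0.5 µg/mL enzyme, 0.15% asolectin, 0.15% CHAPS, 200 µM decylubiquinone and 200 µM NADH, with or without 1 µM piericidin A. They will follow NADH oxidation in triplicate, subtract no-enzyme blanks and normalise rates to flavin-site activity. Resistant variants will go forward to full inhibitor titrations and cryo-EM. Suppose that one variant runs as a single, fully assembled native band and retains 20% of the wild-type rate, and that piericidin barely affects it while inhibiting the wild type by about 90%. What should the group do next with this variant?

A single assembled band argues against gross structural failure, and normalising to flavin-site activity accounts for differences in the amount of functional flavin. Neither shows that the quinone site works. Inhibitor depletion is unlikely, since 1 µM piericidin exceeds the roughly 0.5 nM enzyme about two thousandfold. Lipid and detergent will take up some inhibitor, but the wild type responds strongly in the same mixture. The assay, however, credits complex I with all the NADH oxidised above the blank. Yarrowia mitochondria also contain an alternative NADH dehydrogenase, NDH2, which reduces decylubiquinone and is insensitive to piericidin. Two columns might be expected to remove it, but limited experimental evidence from this yeast suggests that it can survive both, in amounts that vary between preparations, while the native gel looks homogeneous.

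A variant with a dead quinone site and a little NDH2 could therefore give exactly this result. The no-enzyme blank lacks the contaminant, and the wild type's residual 10% cannot serve as a correction because it comes from another preparation. A titration would be flat and could be mistaken for strong resistance.

The group should hold the variant back and reassay it beside the wild type with 200 µM deamino-NADH, which complex I oxidises and NDH2 essentially does not, with and without 1 µM piericidin. Parallel NADH wells will expose contamination as insensitive activity seen only with that donor. If the deamino-NADH rate merely matches inhibited wild type before normalisation, the variant has no detectable activity. Only a rate clearly above that baseline in the presence of piericidin would justify titrations and cryo-EM.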